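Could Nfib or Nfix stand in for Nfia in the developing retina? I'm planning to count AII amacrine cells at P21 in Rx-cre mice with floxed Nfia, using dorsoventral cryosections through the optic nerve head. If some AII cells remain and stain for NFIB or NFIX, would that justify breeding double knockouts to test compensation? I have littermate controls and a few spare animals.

Your section plane misses nasal retina, which matters with this driver. Rx-cre removes NFIA entirely from large portions of nasal retina, while other regions keep a sparse scattering of positive cells. The AII cells left in those regions all contain NFIA, most likely because they escaped recombination. Finding NFIB or NFIX in such a cell would not show compensation, because it still has the protein they are supposed to replace.

The nasal bias is known from a single colony, so use your spare animals to check yours.

1. Mark the nasal side of each eye before removing it, and carry that mark into the retina as a cut.
2. Co-stain P21 knockout and littermate wholemounts for NFIA and an AII marker. Score the remaining AII cells individually for NFIA. This step matters most for your breeding decision.
3. Measure double-positive cells per unit area in nasal, dorsal and ventral fields. Divide each knockout density by the control density for the same region.
4. Compare the ratios. Higher dorsal and ventral values mean that your planned sections bypass your best-deleted tissue.
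5. In that case, first try counting nasal retina separately, in wholemounts or nasotemporal sections, against controls at matching positions. Choose fields because NFIA is gone, regardless of how many AII cells they hold. This isn't an established improvement on pooling, so keep the pooled count too. Expect that count to show a loss of roughly four fifths.

If you do find NFIA-negative AII cells, you still need to consider timing. AII cells persist when Nfia is deleted after they have formed, so a negative cell at P21 doesn't prove development without the gene.

Run the NFIA stain before setting up the crosses, and if the survivors are positive, drop them from your argument for compensation.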